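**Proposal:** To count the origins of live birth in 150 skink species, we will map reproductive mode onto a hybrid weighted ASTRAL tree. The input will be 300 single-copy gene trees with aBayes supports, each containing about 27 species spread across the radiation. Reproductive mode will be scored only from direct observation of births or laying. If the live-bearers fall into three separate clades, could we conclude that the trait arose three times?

**Review:** Misclassified species are the customary objection to such counts, but direct observation answers that. My concern is that the history will be assembled from pieces that each omit most of its members. A procedure's reputation for accuracy is earned over a certain range of completeness, and beyond that range its rivals may overtake it.

Here each gene lacks 82% of the skinks. Hybrid weighted ASTRAL is more accurate than unweighted ASTRAL-III when 20–60% are absent at random, but the order can flip around 80%. That figure is only a guide from simulation, and the reason is unknown. A misplaced lineage could raise or lower your count. In particular, wrongly splitting one live-bearing clade would look just like convergence. This tree alone would therefore not establish three origins, even if egg laying never re-evolves.

Please report the fraction missing per gene and confirm that the gaps are scattered, because clade-restricted loci would point towards support-weighted ASTRID. For the design as described, give the original gene trees to Asteroid, unweighted ASTER and ASTRAL-III. Do not simply substitute ASTRAL-III, which can also become unreliable if filtering pushes absences past 90%. Reconstruct reproductive mode on each tree, identify any disputed branches separating the live-bearers, and report a range of origins if the counts differ.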